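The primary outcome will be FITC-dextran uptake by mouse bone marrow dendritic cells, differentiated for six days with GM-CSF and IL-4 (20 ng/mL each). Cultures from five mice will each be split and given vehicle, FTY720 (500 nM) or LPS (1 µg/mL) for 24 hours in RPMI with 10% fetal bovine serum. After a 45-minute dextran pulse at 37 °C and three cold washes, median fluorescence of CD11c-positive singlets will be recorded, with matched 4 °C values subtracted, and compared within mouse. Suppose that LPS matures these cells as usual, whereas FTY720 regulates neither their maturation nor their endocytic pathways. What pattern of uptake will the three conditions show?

Immature dendritic cells take up dextran avidly through macropinocytosis and the mannose receptor, and they turn both down as they mature. Subtracting the 4 °C signal removes surface binding, leaving active uptake. Vehicle cells should therefore be bright, and cells given LPS for 24 hours markedly dimmer. FTY720 could lower uptake simply by injuring cells, but that generally takes several micromolar, and 500 nM in 10% serum is well short of it. The expected pattern is thus high, similar uptake with vehicle and FTY720, and low uptake with LPS. Within each mouse, the FTY720-to-vehicle ratio should lie near one, while the LPS ratio falls clearly below one, confirming that the assay detects maturation.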